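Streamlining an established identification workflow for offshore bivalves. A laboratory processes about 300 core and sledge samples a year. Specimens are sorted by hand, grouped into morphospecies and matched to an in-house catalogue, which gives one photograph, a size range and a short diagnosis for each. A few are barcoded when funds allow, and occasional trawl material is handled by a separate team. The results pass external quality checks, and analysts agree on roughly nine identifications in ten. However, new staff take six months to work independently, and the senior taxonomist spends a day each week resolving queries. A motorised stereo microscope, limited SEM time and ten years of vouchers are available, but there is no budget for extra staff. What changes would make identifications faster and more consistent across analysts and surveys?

I would expand the catalogue, since one photograph cannot show how a species changes with growth.

1. Log queries for a month and tackle the twenty most troublesome taxa first.
2. Photograph voucher growth series, using focus stacks of exterior, interior, hinge and dorsal views with scale bars. Include the trawl team's vouchers of burrowers such as thyasirids, since cores and sledges may miss larger, differently shaped adults, which could be filed under another name. Reserve SEM for juvenile hinges and prodissoconchs.
3. Show lookalikes side by side at equal sizes, labelling the differences and the size below which analysts should stop at genus.
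4. Spend barcoding funds on doubtful links between juveniles and adults, photographing specimens first.
5. Keep one versioned catalogue across surveys, with permanent morphospecies codes tied to vouchers.
6. Train newcomers on blind voucher sets, and add each resolved query to the catalogue.

Pilot five taxa, comparing speed and agreement before and after.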